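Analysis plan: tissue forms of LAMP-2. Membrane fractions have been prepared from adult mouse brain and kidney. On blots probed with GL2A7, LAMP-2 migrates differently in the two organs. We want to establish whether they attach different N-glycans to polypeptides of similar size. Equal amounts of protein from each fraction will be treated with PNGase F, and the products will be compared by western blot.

Antibody selection comes first, because it determines whether there will be any products to see. Our default expectation is that GL2A7 will give blank lanes after PNGase F, and blank lanes cannot show convergence. Support for this is limited, comes from fibroblasts, and is not consistent across laboratories, so we will verify it in both tissues.

1. We will obtain an antibody against the unglycosylated LAMP-2 cytoplasmic tail and require it to detect digested protein in a pilot. The tails differ among isoforms, so it must recognize an isoform present in both organs. GL2A7 will be tested alongside it.

2. We will estimate the product's mass as the number of residues in the mature chain multiplied by 0.11 kDa, with an allowance for O-glycans. The gel must resolve the expected range of roughly 40-50 kDa.

3. Each fraction will have a mock reaction that receives the same denaturation, buffers and incubation without enzyme.

4. Every digest will also be probed for LAMP-1 with C54H11, which tolerates deglycosylation of its target.

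5. A blank GL2A7 lane will be provisionally attributed to lost recognition if its mock is normal and LAMP-1 gives a strong, shifted band. Detection with the tail antibody will confirm this. Loss of the mock signal will prompt a check for proteolysis or handling errors. Disappearance will never count as proof of complete digestion or as a measure of abundance.

6. We will conclude that N-glycosylation differs if the tail antibody detects different sizes in the mocks and a common size in the digests. A gap that persists would leave incomplete digestion, O-glycans or the polypeptide itself as possible causes.

If no replacement antibody qualifies, we will use GL2A7 with Endo H, checking that the signal survives. This enzyme removes only high-mannose and hybrid glycans, so a greater shift suggests less Golgi processing. We would then report on glycan maturation and leave the core mass undetermined.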